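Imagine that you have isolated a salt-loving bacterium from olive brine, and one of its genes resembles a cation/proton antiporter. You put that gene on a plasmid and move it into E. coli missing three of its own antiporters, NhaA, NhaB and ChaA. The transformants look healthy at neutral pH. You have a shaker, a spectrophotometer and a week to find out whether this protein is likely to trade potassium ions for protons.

Most of you would add plenty of potassium and turn up the pH. But the host benefits from that potassium too, possibly through remaining transporters such as MdtM. Give it the customary 87 mM KCl and your negative control grows at pH 8.0. Go to 8.5, and you may lose a perfectly good positive.

So write down three things: no added KCl, pH 8.0, 24 hours.

Your broth is 1% tryptone, 0.5% yeast extract and 100 mM HEPES adjusted with Tris. It already holds enough potassium. Leave the NaCl, KOH and NaOH on the shelf. Inoculate at 1% from a neutral starter, also without KCl, at OD600 1.0. Incubate at 37 °C, and resist judging the tubes next morning.

We have little evidence on how widely this works, so let your controls decide. Everything must grow at pH 7.0. At 8.0, a known potassium antiporter must rescue, while empty vector and a sodium/lithium-only antiporter must fail. Then confirm a positive in everted vesicles, or retry a negative with KCl in case it binds potassium weakly.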